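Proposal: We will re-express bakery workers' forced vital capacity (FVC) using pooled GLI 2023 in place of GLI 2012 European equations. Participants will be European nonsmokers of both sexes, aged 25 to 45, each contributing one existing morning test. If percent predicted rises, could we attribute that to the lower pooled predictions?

Review: A pooled curve invites caution because different subgroups can supply different stretches of it, so a change in what is sampled resembles a real difference. Similarly, a DNA replication origin can seem stronger merely because a deletion brings the measured site nearer its signal peak.

Reversing the expected gain requires ages where the pooled prediction exceeds the European one. For FVC at average height, that happens after about 78 in women and 91 in men, probably because constant group weights leave large-volume Europeans dominating the oldest data.

Your workers are decades younger, within the range where pooled predictions are lower and Europeans gain points. The conclusion is sound. Convert as planned, and report the rise as a consequence of changing reference.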